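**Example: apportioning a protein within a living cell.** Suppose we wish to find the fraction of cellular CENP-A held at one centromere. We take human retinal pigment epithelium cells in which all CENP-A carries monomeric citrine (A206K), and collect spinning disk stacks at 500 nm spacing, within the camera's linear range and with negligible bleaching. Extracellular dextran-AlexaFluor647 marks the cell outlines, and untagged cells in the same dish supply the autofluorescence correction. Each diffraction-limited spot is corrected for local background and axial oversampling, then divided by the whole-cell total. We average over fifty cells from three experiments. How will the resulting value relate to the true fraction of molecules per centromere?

A fluorescence fraction equals a molecular fraction provided that the average tag is equally bright, and equally counted, in the spot and in the rest of the cell.

Crowding at the centromere could violate this by quenching the tag. As a rough estimate, a few hundred molecules within a region 300 nm across lie about 30 nm apart, whereas energy transfer operates over about 5 nm. Two tags on one nucleosome can come that close, but transfer between identical fluorophores mainly depolarises the emission without reducing its yield. The protein barrel shields each chromophore from contact quenching, and A206K suppresses dimerisation. Even a 20% loss of brightness would require a substantial quenched population, for which there is no likely mechanism here. Nor should nuclear and cytoplasmic pH differ enough to affect citrine appreciably.

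Maturation could favour the centromere, since its CENP-A is old while some of the remaining pool is newly made. However, citrine matures in roughly an hour or less, against a cell cycle of about a day and slow CENP-A turnover. The immature share should therefore be only several percent across the population, giving a small upward bias at most.

The counting itself is most vulnerable in the denominator, where a faint signal is summed over a large volume. Roughly 100,000 molecules in a few picolitres amount to only tens of nanomolar, so autofluorescence matters. Untagged neighbours measure that contribution under the same conditions, while dextran defines the volume independently of the faint signal. Their variation should mainly add scatter. Axially, 500 nm steps are smaller than a spot's depth of roughly 800 nm, so spots are not missed, and their repeated appearance is already corrected for.

The resulting value should therefore approximate the true mean fraction of cellular CENP-A per centromere, with no packing correction needed. Molecular brightness cancels in the ratio, leaving modest uncertainty chiefly from background subtraction and spot integration.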